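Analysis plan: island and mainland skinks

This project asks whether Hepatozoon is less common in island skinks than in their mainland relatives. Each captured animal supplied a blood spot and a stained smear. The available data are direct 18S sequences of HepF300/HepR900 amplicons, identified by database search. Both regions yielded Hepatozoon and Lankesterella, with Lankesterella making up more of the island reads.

The regional comparison will wait until skinks with Lankesterella reads have been retested. In a mixed infection, this Hepatozoon primer pair preferentially amplifies the eimeriorinid, here Lankesterella, and the chromatogram may show nothing else. Counting those skinks as negative could create an apparent shortage of Hepatozoon on the island.

1. Classify their Hepatozoon status as unknown, regardless of read quality.

2. Test their blood extracts with hemogregarine-specific primers (HEMO) or melt-curve qPCR, checking melt peaks against controls and sequencing additional ones. Extend qPCR to every skink if feasible, to catch light infections.

3. Accept a verified molecular positive or gamonts on a smear as infection. Reclassify an unknown as not detected only after a negative molecular retest, never from microscopy alone.

4. For each region, give detected prevalence from P/N to (P+U)/N, where P is positive, U is unresolved and N is sampled. Claim a difference only if it holds across both ranges.

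Support for this amplification bias is still sparse, so any conclusions about co-infection will first require a check with mixtures of known composition.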